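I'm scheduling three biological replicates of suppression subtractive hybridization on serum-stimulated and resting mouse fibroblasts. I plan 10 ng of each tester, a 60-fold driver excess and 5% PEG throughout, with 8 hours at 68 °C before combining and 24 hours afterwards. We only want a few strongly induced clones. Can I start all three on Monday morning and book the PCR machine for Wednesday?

Yes. Whenever one reaction feeds another under unchanged conditions, I check how far the first is taken, since overdoing it can starve the second. In this method, a first hybridization beyond roughly 18 hours can leave so few single strands that hardly any hybrids with both adapters form afterwards. No library amplifies unless PEG is raised for the second step.

That requires a long first incubation, and yours is 8 hours, the recommended length at constant PEG. Enrichment will be weaker than the best achievable, which is acceptable for your aim. Combine on Monday evening without denaturing, dilute on Tuesday evening, and do the end fill-in and nested PCR on Wednesday.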